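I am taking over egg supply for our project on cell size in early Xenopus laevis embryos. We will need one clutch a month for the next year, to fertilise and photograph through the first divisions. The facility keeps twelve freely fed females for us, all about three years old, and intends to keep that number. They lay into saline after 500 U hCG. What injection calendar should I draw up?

I will induce each female once and give her the usual three months or more of rest.

The alternative worth a moment's thought is a second 500 U injection seven days after the first. A rested female lays roughly as much on that repeat as she did initially, so a pair of inductions before the long rest gives nearly double the eggs per cycle. That matters when a lab is short of eggs or wants to keep fewer animals.

Does either apply to me? At one clutch a month, with three months off, about four females could cover the rotation. We have twelve, and the colony is staying that size. Even allowing for poor layers, I have plenty. A second clutch would go unused, and the frog would have had an additional procedure and a larger, though passing, rise in corticosterone for nothing.

So these are my steps:

1. I will list the females by identity and last induction date, and confirm that the work is covered by our ethical approval.
2. Each month I will choose the female who has rested longest, making sure that she looks healthy and has had at least three months off.
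3. I will give her 500 U hCG and let her lay into saline as usual.
4. I will fertilise enough eggs for the photographs and check cleavage early, while there is still time to fertilise more.
5. I will record her egg count, the proportion cleaving and the earliest date she can be used again, then return her to rest.
6. If a clutch is unusable, I will take another fully rested female from the list.

There are no second clutches here, so I have no reason to budget for their lower cleavage or set up a comparison. I am booking one female a month, with a single induction each.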